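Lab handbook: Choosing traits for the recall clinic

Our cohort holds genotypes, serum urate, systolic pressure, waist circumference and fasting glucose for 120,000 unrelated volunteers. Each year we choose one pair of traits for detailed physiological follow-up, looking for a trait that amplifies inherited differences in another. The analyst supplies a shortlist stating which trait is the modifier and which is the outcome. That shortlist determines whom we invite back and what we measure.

A quick shortlist based on interaction score × measured modifier can put a pair backwards and send the clinic after the wrong trait. If the supposed modifier E contains g×Y, a genetic value times the supposed outcome, the score learns g and the product contains roughly g²×Y. That predicts Y by construction. The bias recurs in fresh samples and survives robust standard errors.

1. Standardize the traits and assign 80% of volunteers to discovery and 20% to testing, so that weights are judged on new people.
2. For each variant in discovery, fit Y ~ aⱼGⱼ + E + bⱼ(Gⱼ×E) + covariates. This supplies additive and interaction weights for dosage Gⱼ.
3. Also fit E ~ dⱼGⱼ + covariates, to obtain a predictor of E that is free of g×Y.
4. In the test set, calculate and standardize S_add = ΣaⱼGⱼ, S_int = ΣbⱼGⱼ and S_E = ΣdⱼGⱼ. Check that S_E predicts E, because a poor predictor makes this procedure unsuitable.
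5. **Put S_E in the product.** Fit Y ~ S_add + E + S_int + S_int×S_E + covariates and test the product's coefficient. This is the step that removes the artifact. Retain measured E and S_int to account for their main effects.
6. Exchange E and Y and repeat steps 2–5, since either trait could be the modifier.
7. Correct for every pair in both directions. Four traits give twelve tests.
8. Simulate null and one-way interactions on our genotypes, with and without residual variance that depends on E, and analyze them both ways. The method rests mainly on simulation evidence, and it loses power because S_E captures only part of E.

Shortlist a direction when it alone is significant and the opposite test had reasonable power. Label pairs significant both ways as possibly mutual, and signals found only with measured E as unresolved. Tell the clinic that these labels describe directional asymmetry and do not show that changing a trait would have a causal effect.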